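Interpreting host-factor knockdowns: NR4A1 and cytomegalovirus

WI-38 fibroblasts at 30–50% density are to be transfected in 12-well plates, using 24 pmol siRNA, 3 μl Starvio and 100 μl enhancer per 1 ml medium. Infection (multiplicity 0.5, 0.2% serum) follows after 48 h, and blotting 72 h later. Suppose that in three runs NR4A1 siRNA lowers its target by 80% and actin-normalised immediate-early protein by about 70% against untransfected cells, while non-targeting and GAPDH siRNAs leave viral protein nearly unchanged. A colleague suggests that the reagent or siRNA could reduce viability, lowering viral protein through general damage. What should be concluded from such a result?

General transfection damage is a reasonable concern, because cytomegalovirus gene expression depends on the condition of the host cell. To explain this result, however, it would have to remove about 70% of viral protein relative to actin. The non-targeting and GAPDH wells receive the same reagent, enhancer and RNA load, yet their viral protein is nearly unchanged. Toxicity from the procedure is therefore far too small to account for the effect. Actin normalisation also largely corrects for simple cell loss, and the GAPDH control argues against a general consequence of engaging the silencing machinery.

Those controls cannot exclude an effect peculiar to the NR4A1 sequence, whether toxicity or silencing of another transcript. Such an effect would have to be strong enough to cut viral protein roughly threefold in the remaining cells. That is possible with any single siRNA, but nothing described points to it, and the confirmed 80% knockdown makes the intended target the likelier cause. A second, non-overlapping siRNA or a resistant rescue construct, with a viability reading alongside, would secure the attribution.

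The reasonable conclusion is that NR4A1 supports cytomegalovirus immediate-early protein accumulation in WI-38 cells under these conditions, and that general damage from transfection does not explain the reduction. A blot at 72 h does not identify whether NR4A1 contributes to entry, viral transcription or later amplification of the signal, but it does support its role as a proviral host factor.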